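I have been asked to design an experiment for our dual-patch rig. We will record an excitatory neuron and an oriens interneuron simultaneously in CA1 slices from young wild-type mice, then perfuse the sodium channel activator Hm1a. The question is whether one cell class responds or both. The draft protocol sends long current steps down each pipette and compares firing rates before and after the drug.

A second pipette won't rescue that readout. Both cells could respond and still show nearly their original step rates. What Hm1a does raise in both classes, with inhibition working, is the chance of spiking to an unchanged synaptic input.

I need a Schaffer collateral electrode, then, and a separate intensity for each cell, delivered in alternating blocks. Each should give four to six spikes from ten shocks at 1 Hz, starting from −60 mV without blockers. Above all, both settings must stay locked when the 50 nM Hm1a arrives.

I also want thresholds from 10 ms pulses at rheobase, read at 10 mV/ms. They should drop a few millivolts. If that drop is what tips borderline trials into firing, as seems likely, it would account for better reliability alongside steady rates.

The drug can enlarge the field EPSP too, so I'll record it with the fiber volley. If some of the gain comes from the shared input, two cells improving together would not prove that each was directly affected.

I'll replace the rate endpoint with probability and threshold, analyzed by cell class against time-matched vehicle pairs.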